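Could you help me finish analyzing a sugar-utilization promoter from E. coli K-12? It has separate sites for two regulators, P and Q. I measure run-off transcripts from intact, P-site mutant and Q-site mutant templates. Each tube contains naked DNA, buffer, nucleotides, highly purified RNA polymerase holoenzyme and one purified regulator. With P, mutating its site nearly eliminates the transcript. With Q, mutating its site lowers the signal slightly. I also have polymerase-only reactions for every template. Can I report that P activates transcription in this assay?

Yes, provided the routine controls agree. Lost expression can mislead when a second factor shares the system, because the mutated site may have been keeping that factor from repressing. In cells or crude extracts, that possibility calls for a double site mutant. Your tubes each contain just one regulator, so P has no repressor to hold off. The usual comparisons will answer your question.

1. Quantify the band of the expected length in every lane, using an exposure that does not saturate the detector, and subtract local background.

2. Divide by a labeled recovery standard added when the reactions are stopped. Include one in your repeats if you have not already, and keep template amount, polymerase concentration and reaction time equal.

3. For each template, calculate fold activation as the normalized signal with the regulator divided by the normalized signal with polymerase alone.

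4. Compare the intact and P-site mutant templates. A ratio clearly above one that falls toward one in the mutant shows that P activates through that site.

5. Compare the polymerase-only lanes with each other. If the mutation also reduces basal transcription, check whether it touches a promoter element, and try a different substitution.

6. Repeat with independently assembled reactions over a range of regulator concentrations, and report the ratios with their uncertainty. Analyze Q in the same way. If its small effect lies within the variation between repeats, report that you detected no clear effect under these conditions.

If P stimulates the intact template and that stimulation requires its site, call it a direct activator in the purified system. You do not need a template with both sites mutated to support that statement.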